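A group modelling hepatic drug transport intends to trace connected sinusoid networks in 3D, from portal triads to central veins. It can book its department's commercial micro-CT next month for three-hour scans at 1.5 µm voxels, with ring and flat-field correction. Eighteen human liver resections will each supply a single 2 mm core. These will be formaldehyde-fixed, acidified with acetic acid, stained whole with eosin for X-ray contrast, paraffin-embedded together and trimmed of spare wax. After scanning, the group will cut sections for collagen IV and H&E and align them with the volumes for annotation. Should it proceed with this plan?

Sinusoids are roughly 5 to 10 µm across, so even after shrinkage they should span several voxels, and a 2 mm core fits a typical detector at that sampling. Wax should hold the tissue steady for three hours, while trimming and the planned corrections address excess absorption and rings.

Suppose the scans show dark channels running through brighter hepatocyte plates. Shrinkage clefts could look like that too, but your aligned collagen IV and H&E sections should distinguish lined vessels from tears, and identify the portal triads and central veins. You already have a way to test a convincing picture.

Now suppose the volumes are nearly uniform grey, or the channels keep breaking off. Collapsed or blood-filled sinusoids could do that, and the sections would reveal them. But so could perfectly open sinusoids with too little contrast. Eosin's X-ray contrast depends on how much bromine stays in the tissue, and between staining and scanning your cores pass through graded alcohols, which extract eosin. Acidification strengthens binding, but doesn't guarantee that enough survives to separate thin plates from wax in a noisy laboratory scan. A core could still look pink and be untraceable, and a few annotated sections couldn't restore the missing 3D connections.

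The stain may well survive adequately, but nothing in the plan establishes that before all eighteen cores are embedded together. You would find out with every patient's only core already in wax, and recovery would mean dewaxing and restaining, with further distortion of the spaces you want to measure.

So hold the batch, and first take one spare 2 mm core, animal liver if necessary, through the exact staining, embedding and three-hour scan, before the booking or in its first slot. If you can follow sinusoids continuously through its centre, process the eighteen as planned. If contrast is inadequate, switch to a stain that withstands processing better, such as phosphotungstic acid, and commit the human cores once spare tissue gives both traceable channels and usable sections.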